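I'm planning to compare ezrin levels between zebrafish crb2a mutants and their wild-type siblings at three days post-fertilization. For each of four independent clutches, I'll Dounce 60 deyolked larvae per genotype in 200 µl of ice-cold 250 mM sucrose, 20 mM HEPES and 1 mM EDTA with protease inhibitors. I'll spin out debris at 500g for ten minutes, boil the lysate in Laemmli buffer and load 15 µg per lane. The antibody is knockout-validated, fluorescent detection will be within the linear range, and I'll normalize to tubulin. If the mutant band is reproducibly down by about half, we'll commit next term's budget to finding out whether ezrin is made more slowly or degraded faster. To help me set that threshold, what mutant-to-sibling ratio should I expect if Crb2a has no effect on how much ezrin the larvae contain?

The ratio on your blot will describe the ezrin that survives the spin, which may differ from the ezrin the larvae contain. Your validated antibody and linear detection take care of band identity and saturation, and four clutches guard against a chance result. None of them reveals a loss that occurs consistently before loading.

Your buffer has no detergent, and ezrin moves between a soluble form and a form that links membranes to actin. A 500g spin leaves cytosol and small vesicles in the supernatant, but it brings down incompletely broken tissue and can take large sheets of membrane and attached cytoskeleton along with the nuclei. Some anchored ezrin is therefore likely to go out with the debris.

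That would cancel if both genotypes lost the same share. However, Crb2a organizes the apical surfaces where ezrin is anchored, and Crumbs proteins have a binding motif for this kind of protein. Losing it could change both ezrin's attachment and how readily the epithelia break up in the Dounce. Tubulin would not correct for this, because it does not partition with ezrin.

Suppose, purely for illustration, that both genotypes contain the same amount, but you recover 60% from siblings and 90% from mutants. You would measure 1.5, and a true halving would appear as 0.75. If mutant ezrin instead collected in material that pellets, you could see a decrease with no change in content. I think release into the supernatant is more likely, giving a ratio above one, but I am unsure of the direction and cannot predict the size. Either bias could repeat in every clutch.

So this protocol has no dependable null ratio, and I would not attach next term's budget to it. Homogenize the deyolked larvae directly in hot SDS buffer, shear the DNA, and measure protein with a compatible assay before loading. As a precaution, check once that any remaining pellet holds negligible ezrin in both genotypes. With that extraction, you can expect a ratio close to 1.0 if ezrin content relative to tubulin is unchanged, and a reproducible 0.5 would be good evidence of a real reduction.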